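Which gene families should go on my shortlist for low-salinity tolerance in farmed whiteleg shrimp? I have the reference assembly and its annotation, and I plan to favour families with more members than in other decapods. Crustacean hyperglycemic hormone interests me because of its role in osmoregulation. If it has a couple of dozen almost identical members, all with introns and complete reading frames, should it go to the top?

Such counts can arise from host duplication or from repeated viral DNA. Whiteleg shrimp carry multiple copies of a roughly 280 kb nimavirus whose hormone-like genes have reading frames, conserved domains and predicted introns, and appear to inflate this family.

Before ranking, align the contigs around your candidates to find the whole repeated block, even across hundreds of kilobases. Run protein and profile searches on it. Copies among several viral genes, such as DNA polymerase, capsid and envelope genes, are virus-borne. List those separately, and rank the family on its copies in ordinary host sequence.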